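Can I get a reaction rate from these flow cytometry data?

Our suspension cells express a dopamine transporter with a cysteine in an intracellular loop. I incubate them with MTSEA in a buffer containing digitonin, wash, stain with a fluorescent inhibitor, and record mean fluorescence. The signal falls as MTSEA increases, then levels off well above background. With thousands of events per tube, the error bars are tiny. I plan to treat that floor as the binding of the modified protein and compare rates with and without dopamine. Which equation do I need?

Accepted answer: You need k = ln(2)/(t × IC50), but first find out whether that floor moves when you add more digitonin. If only some cells are permeabilized, MTSEA can modify everything in those cells while scarcely reaching the cysteine in the rest, despite its reputation for crossing membranes. The mean then levels off even if modified transporters bind nothing. Collecting more events cannot fix this. Two peaks in your histograms would be a clue, although one peak would not prove full access.

Keep the inhibitor stain, because an uptake assay would fail in permeabilized cells. Subtract background measured with excess unlabeled competitor. Hold cell density constant, and make sure a viability gate is not discarding the very cells you have opened.

Now prepare sets of tubes spanning zero to about 50 μg/mL digitonin. Within each set, give five minutes of MTSEA at 1 μM to 5 mM, and include a tube without reagent as that set's 100% value. Wash, stain and read. Use the lowest detergent dose after which inhibition no longer increases, going higher if necessary. There is little basis for recommending a particular dose for your suspension cells.

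At that dose, detergent-only cells should have lost substrate accumulation but kept strong specific staining. Look at some under a microscope to confirm that the stain is on the plasma membrane, since an ordinary cytometer cannot tell you. A floor that resists both extra detergent and extra reagent may really belong to the modified protein.

Then fit the concentration giving half-maximal inhibition and put it into the equation in molar units, with t = 300 seconds. Do the same for the parent lacking the loop cysteine, which should react much more slowly. For your comparison, include dopamine only alongside MTSEA and wash all tubes into identical staining buffer. Faster modification would suggest that the cytoplasmic side has become more open.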